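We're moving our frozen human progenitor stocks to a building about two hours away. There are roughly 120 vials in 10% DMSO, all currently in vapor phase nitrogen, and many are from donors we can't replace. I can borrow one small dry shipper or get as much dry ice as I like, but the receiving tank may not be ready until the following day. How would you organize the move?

I'd use the dry shipper and move nothing until the receiving tank is cold, stable and alarmed. Dry ice sits at about −78 °C, well above the roughly −130 °C you want these cells to stay below. Make two trips, splitting each donor's vials between them so that one mishap can't cost you a donor.

Borrow the shipper early and check that your boxes or canes fit. Charge it according to its instructions, usually over 24 hours, pour off the free liquid, and check its weight loss over a day against the specification. Recharge it before the move.

Prepare the inventory and destination map beforehand. Transfer into precooled holders in nitrogen vapor, keeping exposure to room air to seconds. Use a temperature logger, and secure the shipper upright in a ventilated cargo space separate from passengers. Confirm any human tissue transfer paperwork in advance.

If the date is fixed, a tested shipper will normally hold for several days, so leave it closed overnight. Any overflow is best left in the old tank or in borrowed nitrogen storage. Keep dry ice as a last resort for replaceable vials, fully buried and returned to nitrogen within a day, accepting some possible loss of recovery.

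Keep the old tank running until everything is checked in, so you have somewhere to return to.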